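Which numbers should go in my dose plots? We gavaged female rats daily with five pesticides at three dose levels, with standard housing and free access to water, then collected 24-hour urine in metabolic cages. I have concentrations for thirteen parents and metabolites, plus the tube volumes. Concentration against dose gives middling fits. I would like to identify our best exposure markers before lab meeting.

A quick table of amounts excreted, presented as the cleaner data, could understate how well most of your markers track dose. Middling fits make dilution a tempting explanation, but matched housing and day-long sampling have probably smoothed out much of it. Multiplying by volume leaves absorption, metabolism and recovery differences intact and adds collection error. Parents are especially liable to suffer. Polar metabolites may pick up a few hundredths of R², though they can lose too.

There is not much evidence behind those sizes, so test your own panel:

1. See whether volume changes with dose, which would make the conversion affect signal as well as noise.
2. For detected values, center log concentration and log volume on their dose-group means. Regress the former on the latter. Multiplication reduces log-scale scatter only with a slope below −0.5.
3. Fit both measures to dose in the same rats, and bootstrap within groups for an interval on the R² difference.

Plot concentration unless amount is convincingly better. Also inspect your top two doses, because a plateau can lower R² without any dilution problem.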